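When you move a Drosophila feeding assay from conventional to germ-free flies, it is natural to keep the established DMSO concentration for comparability. However, a level that conventional flies tolerate can kill germ-free flies with no test compound present. In Oregon-R adults aged 4 to 5 days and fed 10% sucrose solution for up to 96 hours, 2.5% DMSO causes significant mortality in germ-free flies but not in conventional ones.

These deaths inflate a compound's apparent toxicity and can be mistaken for evidence that microbes detoxify it. Vehicle-only and solvent-free controls run alongside the doses can reveal the problem, but by then the solvent has already affected every dose.

The lack of microbes may explain the sensitivity, but that isn't established, since the ethanol and bleach treatment of embryos and the different rearing could also leave flies frailer. How DMSO kills them is unknown.

A workable level to design around is 0.25% DMSO, which serves for delivering 2 mM atrazine in 72-hour exposures and for 30-day survival assays on solid yeast-glucose food. That means 250 µL of a 400× stock per 100 mL of food. Keep the groups comparable by running conventional flies at the same lowered level.

Don't assume that 0.25% is harmless, or that adding bacteria back restores tolerance. Over 30 days on solid food with 0.25% DMSO, germ-free-reared flies given Acetobacter tropicalis (100 million CFU applied to the food) survive worse than flies left germ-free. An interaction between the bacterium and DMSO is a possible but unproven explanation, as the heavy inoculum might shorten life by itself. Give every microbial condition, including recolonized flies, its own vehicle and solvent-free controls, and measure a compound's effect against the matching vehicle control.

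The toxicity of 2.5% DMSO is known for young germ-free Oregon-R adults on sucrose solution. Whether it extends to solid food, other strains, larvae, antibiotic-cleared flies or levels between 0.25% and 2.5% isn't established, so don't treat those as safe. The same short survival assay with only conventional Oregon-R adults can stay at 2.5%. Your usual concentration is also still right if it already matches solvent-free survival in each of your microbial conditions, with the same strain, diet and duration.

Before the main experiment, give flies in each microbial condition 0%, 0.25% and your usual DMSO level, with three vials each, on your own diet for the planned duration. Confirm that they survive well without solvent. Then choose one DMSO level for all groups, based on what the most sensitive group tolerates.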